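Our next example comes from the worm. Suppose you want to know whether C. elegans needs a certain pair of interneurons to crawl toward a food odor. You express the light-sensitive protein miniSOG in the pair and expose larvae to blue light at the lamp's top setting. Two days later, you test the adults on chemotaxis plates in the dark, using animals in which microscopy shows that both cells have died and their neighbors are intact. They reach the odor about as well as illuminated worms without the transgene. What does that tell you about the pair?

The cells were already dead when the behavior was measured. Hold on to that, because it decides how we read the result.

You may feel uneasy on hearing of full brightness followed by no phenotype. That unease is justified when an opsin is controlling a living neuron during a task. There, a dim light can produce a behavioral effect that a bright one fails to produce, and activation can even switch the direction of its effect. You would have to try several doses, with matched controls at each, before trusting a negative. But our lamp had a single job, which was to kill two cells, and we have seen that it did. A missing neuron has no activity for brightness to adjust, and no light falls on the assay. A weaker exposure would kill the same cells or leave some alive. So we analyze this as we would any ablation.

Begin by scoring each plate. Take the worms at the odor, subtract the worms at the solvent spot, and divide by the total. That is your chemotaxis index, and the plate is your replicate. Use plates from several days, with the illuminated controls run alongside, since those account for lasting effects of the exposure. Include unilluminated transgenic worms to check the transgene itself. Next, make sure that the ablated animals crawl normally and that the controls really are attracted. Then subtract the control mean from the ablated mean and put a confidence interval around the difference. Compare it with the smallest change you decided beforehand would matter.

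If the interval is too wide to exclude that change, you need more plates. If it excludes it, go ahead and say that worms can perform this task without the pair, at this odor concentration. Add the usual caution that other neurons may have compensated, and you are finished.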